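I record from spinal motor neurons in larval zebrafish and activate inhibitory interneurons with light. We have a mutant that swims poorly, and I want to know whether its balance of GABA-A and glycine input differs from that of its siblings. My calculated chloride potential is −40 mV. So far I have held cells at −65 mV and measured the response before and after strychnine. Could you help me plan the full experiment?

Build the experiment around two current-voltage curves per neuron, one for each receptor, and compare genotypes by slope conductance.

GABA-A and glycine responses in one dialysed neuron can reverse 10–15 mV apart, as far as roughly 30 mV below the Nernst prediction. Your −65 mV could therefore sit at one reversal, hiding that input, or between the two, where the currents oppose each other. A mutation that shifted a reversal could then masquerade as a change in transmitter balance. Findings vary among labs, and I cannot say whether zebrafish behave this way, so look at the reversals in both genotypes.

Fill your pipettes with a caesium solution plus QX-314. Visit voltages from −105 to +15 mV, spaced by 10 mV, in random order. Hold each for 800 ms and deliver light at 600 ms. Take four runs, resting 10 seconds between trials. Do this again under strychnine, then with gabazine as well to show that nothing remains.

For analysis, remove leftover voltage-gated current by subtracting a cubic fitted to the baseline on both sides of the response, omitting about 100 ms. Average over one fixed window, say 4–20 ms from light onset. Plot those averages against the true voltage, which is command − junction potential − total current × uncompensated series resistance.

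Fit a spline to each plot. What survives strychnine is your GABA curve, and control minus that curve at equal corrected voltages is your glycine curve. Note where each crosses zero, take both slopes at −60 mV, and calculate g_GABA/(g_GABA + g_gly) for that neuron.

Use the responses at +15 mV as a rough cross-check, or as a fallback in short-lived cells. Keep the flash and window identical across genotypes and report both. Remember that somatic recordings can undercount remote inputs.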